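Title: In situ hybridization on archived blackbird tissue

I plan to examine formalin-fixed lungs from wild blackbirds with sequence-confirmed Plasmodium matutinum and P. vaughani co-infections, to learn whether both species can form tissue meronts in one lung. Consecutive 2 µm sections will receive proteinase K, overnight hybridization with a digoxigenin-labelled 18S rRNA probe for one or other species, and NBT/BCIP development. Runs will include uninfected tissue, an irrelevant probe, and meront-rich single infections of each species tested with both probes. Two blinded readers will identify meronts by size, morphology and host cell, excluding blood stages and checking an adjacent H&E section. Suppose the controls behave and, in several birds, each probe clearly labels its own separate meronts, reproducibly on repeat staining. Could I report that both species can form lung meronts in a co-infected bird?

The claim depends on whether a labelled structure is really a meront and whether its label identifies the species. Cross-hybridization is the first concern, because related 18S sequences are similar and meronts are rich in ribosomes. NBT/BCIP product keeps accumulating, so even a few percent of mismatched binding could eventually look convincing. However, your meront-rich single infections present each probe with abundant wrong-species target, at the right stage and in the same run. Cross-reaction would also tend to label the same meronts with both probes, whereas you would be seeing separate populations.

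Next I would ask whether separate populations could be an accident of sectioning. Lung meronts are roughly 10 to 30 µm long and several micrometres wide, against a 2 µm step, so many will appear in both neighbouring sections. Some small or grazed ones will vanish between cuts, but that would hardly produce clear, repeatable separation in several birds. The same geometry makes your adjacent H&E section informative.

Blood stages could greatly outnumber tissue meronts in such a vascular organ, and they carry the target too. But erythrocytic meronts are only a few micrometres across, contain pigment and sit inside nucleated red cells roughly 12 µm long. Your size, morphology and host cell criteria address this, and thin sections limit overlap. RNA degradation during fixation or storage would mainly cause missed meronts, which matters for abundance or absence but does not undermine clear positives. An undetected third species sharing a probe target is conceivable, but it would have to escape sequencing and account for that probe's meronts in every one of these birds.

I would go ahead as planned. Given those results, you could report that both species can form lung meronts in a co-infected bird, and I am fairly confident that the risk of misassignment is low.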